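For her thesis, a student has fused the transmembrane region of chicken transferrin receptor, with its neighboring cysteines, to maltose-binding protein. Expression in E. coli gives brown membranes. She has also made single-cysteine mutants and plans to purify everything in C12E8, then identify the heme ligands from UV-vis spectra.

**1. Which step matters most?**

She should compare detergents on the wild type first, using fresh Triton X-100 (1% to solubilize, 0.1% thereafter) alongside her C12E8.

**2. Why are mutants alone insufficient?**

If detergent has already pulled a cysteine off the bound heme, mutating that cysteine may change nothing, and she would wrongly dismiss it.

**3. How should she choose between the preparations?**

She should test mutants wherever six-coordination survives, with peaks near 370 and 450 nm suggesting two thiolates, and report both conditions. Too little evidence exists to trust Triton unchecked.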